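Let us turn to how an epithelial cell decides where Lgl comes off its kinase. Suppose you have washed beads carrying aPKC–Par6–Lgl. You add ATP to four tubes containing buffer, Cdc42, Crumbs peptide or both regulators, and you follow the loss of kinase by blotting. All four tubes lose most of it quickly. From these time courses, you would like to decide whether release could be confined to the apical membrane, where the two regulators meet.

You cannot decide yet. Isolated complexes act mostly nucleotide-free, so ATP walks straight in. In cells, leftover ADP probably blocks the way, and its departure seems to be what these regulators hasten. Your tubes skipped that step. So preincubate fresh beads with 10 µM ADP and 10 mM MgCl2, cool them to 16 °C, and add regulators followed immediately by 100 µM ATP. Because ADP occupancy is only inferred, check that ATP alone now releases little. Then compare initial rates, and ask whether fast release needs both apical signals.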